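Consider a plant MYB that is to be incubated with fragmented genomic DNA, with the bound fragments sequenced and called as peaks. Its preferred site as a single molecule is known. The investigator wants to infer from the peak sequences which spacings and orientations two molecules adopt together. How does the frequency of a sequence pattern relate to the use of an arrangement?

Fragments are recovered because protein binds them, whatever their resemblance to a consensus. Let an arrangement contribute N sites. Let a be the fraction whose first half matches the consensus, and b the fraction of those whose second half also matches. With B chance pairs, the expected count is about Nab + B. Assuming shuffled peaks estimate B, enrichment is 1 + Nab/B.

Reading a ratio of one as N = 0 assumes that a and b are appreciable. For AtMYB2 in vitro, that fails at outward-facing sites 0–1 bp apart, where one half prefers different bases. With b near zero, even the commonest dimer disappears. Other MYBs therefore need checking.

It follows that both halves must be learned freely. Run high-throughput SELEX with full-length protein and 101-bp random inserts, and build whole-site matrices from enriched seeds and their single-mismatch neighbors. Calculate real over shuffled peak hits, starting at p = 0.00001. Change the altered half's informative bases, expecting severalfold fewer matches, and confirm dimer binding by gel shift.

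Retain counting for wide gaps, and judge tight ones with these matrices.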